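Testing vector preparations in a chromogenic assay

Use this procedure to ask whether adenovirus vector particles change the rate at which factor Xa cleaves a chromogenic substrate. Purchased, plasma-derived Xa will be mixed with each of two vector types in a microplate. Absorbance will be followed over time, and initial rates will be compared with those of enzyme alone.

The natural choice is to use the enzyme as supplied, and here that is correct.

1. Leave out inhibitor pretreatment. GGACK is a precaution for plasma factor X, which can disturb surface plasmon resonance on certain adenovirus types. Here it would destroy the Xa activity being measured.
2. Match enzyme, substrate and vector buffer across wells, so that only the particles differ.
3. Include wells without enzyme, because particles can contribute background absorbance.
4. Subtract those blanks and compare the initial rates of the uninhibited enzyme as planned.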